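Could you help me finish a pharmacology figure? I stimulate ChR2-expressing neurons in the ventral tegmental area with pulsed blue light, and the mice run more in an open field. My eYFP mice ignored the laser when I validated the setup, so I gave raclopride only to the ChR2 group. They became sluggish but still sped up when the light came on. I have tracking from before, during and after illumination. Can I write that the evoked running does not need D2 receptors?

That sentence could credit the opsin with movement caused by light delivery alone. Opsin-free mice that ignore a laser when undrugged can respond to it under raclopride. Evidence for this is limited, so measure it on your rig.

Test both groups with vehicle and raclopride, matching light and prior exposure. For each session, subtract baseline from light-on distance per minute. Then subtract the drugged eYFP mean change from the drugged ChR2 mean change. Claim survival only if that difference's confidence interval lies above zero. Until then, report the rise and leave D2 dependence unresolved.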